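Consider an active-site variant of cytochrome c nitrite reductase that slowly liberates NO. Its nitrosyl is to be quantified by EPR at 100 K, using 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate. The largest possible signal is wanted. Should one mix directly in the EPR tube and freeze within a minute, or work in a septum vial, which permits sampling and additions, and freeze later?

Interference from the enzyme's other hemes can be dismissed, since at 100 K they relax too quickly to contribute.

The choice turns on the pairing of an impermanent product with a limited means of renewal. In such a system, renewal slows as its source is consumed, until the product disappears about as fast as it appears. Prompt trapping helps only if formation is much quicker than loss.

Here the nitrosyl loses NO, and two equivalents of dye must pay for its renewal. Formation in variants can require more than an hour, probably because an unfavourable reduction advances only as the proximal ligand dissociates. Immediate freezing may therefore catch almost nothing, suggesting that the variant cannot form a nitrosyl. Waiting alone yields a third to a half of the attainable signal.

The vial is better because it allows a large excess of NO donor to be added after reduction, reversing the loss. Incubate anaerobically for 30 minutes, then inject DEANO to 1.8 mM, about 30 equivalents, from a 20 mM stock held at pH 11 or above. Keep the vial capped for a further 60 minutes, then transfer and freeze anaerobically, expecting close to one spin per enzyme.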